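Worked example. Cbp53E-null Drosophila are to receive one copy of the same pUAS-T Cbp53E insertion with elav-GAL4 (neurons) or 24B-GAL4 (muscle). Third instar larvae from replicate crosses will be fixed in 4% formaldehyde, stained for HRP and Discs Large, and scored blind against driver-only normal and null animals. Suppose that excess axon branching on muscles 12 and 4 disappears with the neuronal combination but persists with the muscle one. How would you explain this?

Cbp53E acts in neurons to restrain axon branching at these junctions. Restoring it to the nervous system is sufficient to correct the null phenotype, whereas supplying it to the postsynaptic muscle is not.

The elav-GAL4 driver expresses the transgene in neurons, including the motor neurons that innervate muscles 12 and 4, while 24B-GAL4 expresses it in their muscle targets. Cbp53E is an intracellular calcium-binding protein, so it would be expected to work in the cells that make it. A plausible mechanism is that it shapes the calcium signals governing terminal growth, although this experiment establishes the tissue of action and does not test that mechanism.

UAS transgenes can be expressed weakly without GAL4, which raises the possibility that leakage produced the rescue. If so, the muscle combination should have been rescued too, since those larvae carry one copy of the same insertion in the same null background and have the same basal expression. Their branching remains excessive, so any leakage is too weak to explain the result. The driver-only null animals likewise show that GAL4 by itself does not correct the defect.

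The rescue is therefore attributable to neuronal expression. Since elav-GAL4 is active throughout the nervous system, the conclusion applies to neurons as a class, with the simplest explanation being that Cbp53E works presynaptically, within the motor neurons whose branching it limits.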